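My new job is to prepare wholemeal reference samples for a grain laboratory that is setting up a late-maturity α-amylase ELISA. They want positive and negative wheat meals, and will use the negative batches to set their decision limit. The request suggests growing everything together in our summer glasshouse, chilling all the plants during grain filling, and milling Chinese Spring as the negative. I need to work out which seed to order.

Chinese Spring worries me, because chilling after warm growth can trigger the enzyme despite its 7B resistance. I could end up labeling positive meal as negative and inflating their limit.

I'll order Hartog and Janz, which ordinarily resist that induction, and raise replicates of everything both ways. Their chilled meal qualifies for setting the limit only if it reads close to their unchilled meal and well under the chilled positives. Every batch needs that test. The evidence from other sites is mixed, so I'll also check whether Chinese Spring rises here.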